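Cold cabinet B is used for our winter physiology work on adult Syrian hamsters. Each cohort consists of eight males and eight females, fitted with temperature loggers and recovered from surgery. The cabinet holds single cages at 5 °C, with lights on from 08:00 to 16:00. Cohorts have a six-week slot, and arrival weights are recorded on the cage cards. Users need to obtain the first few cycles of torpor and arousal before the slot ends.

1. Verify approval for underfeeding in the cold, with weight-loss and bout-length limits for rescue, because failed arousals can kill.
2. Feed normally on days 0–20, and never withdraw water. Shorter acclimation can leave around half unable to keep cycling.
3. Target 115–135 g by day 21, using about 8–10 g of food daily if necessary. Hamsters over 140 g often hibernate badly.
4. Empty food caches but retain nests, since stores cancel the next step.
5. **Ration food to 10 g on day 21, 5 g on day 22 and 3 g daily from then on.** Scarcity triggers hibernation near day 31, while unlimited food delays it to about three months.
6. Pilot either chow or sunflower kernels, tracking weight, onset and arousals. The intended food is uncertain, and the timings have only one source laboratory.
7. Record temperature at least every 90 minutes. Score entry and cycling separately, because only spontaneous rewarming completes a cycle.
8. Observe torpid breathing for five minutes daily. Undetectable breathing requires immediate veterinary attention.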